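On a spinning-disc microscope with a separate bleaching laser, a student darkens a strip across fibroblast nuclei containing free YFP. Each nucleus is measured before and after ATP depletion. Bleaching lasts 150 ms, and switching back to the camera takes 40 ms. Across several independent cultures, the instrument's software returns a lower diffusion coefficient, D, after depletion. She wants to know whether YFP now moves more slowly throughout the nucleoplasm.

**1. Does the paired design establish a general slowdown?**

No. Pairing controls for differences between cells, but depletion might slow just a few percent of the YFP. Those molecules would remain in the strip and bleach deeply, reducing a one-component D even with the majority unaffected.

**2. What should she fit first?**

She should fit one component in each condition, solving ∂c/∂t = D∇²c − k(x,t)c within a sealed nuclear outline. The simulation must include the 150 ms bleach and 40 ms gap, with bleaching rate k matched to the first strip profile. She should fit through the tail, then average residuals across nuclei and inspect the earliest frames.

**3. When is a second pool justified, and what should she then report?**

Evidence for one varies between laboratories, so her own data must decide. It is justified only if it removes a mismatch that repeats across cultures. She should then report changes in fast D and pre-bleach slow fraction separately, resampling cultures for confidence intervals while keeping the pairs together.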